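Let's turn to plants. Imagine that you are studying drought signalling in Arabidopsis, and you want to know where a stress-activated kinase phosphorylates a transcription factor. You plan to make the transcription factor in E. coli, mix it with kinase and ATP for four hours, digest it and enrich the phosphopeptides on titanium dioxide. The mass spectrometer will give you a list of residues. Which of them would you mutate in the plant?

It is tempting to say all of them. But the instrument reports that a peptide looks phosphorylated, and says nothing about which enzyme did it. Human α-synuclein from E. coli, left overnight with just ATP, yields about half the sites you find with the kinase PKR. That signal might arise in the host, from a contaminating kinase, or in the analysis through carryover or wrong assignments. Different labs get different answers, and you have a different protein and a shorter reaction, so you must look for yourself.

Here is how. Set up at least three separate tubes with kinase and three without, all with ATP and the same batch of transcription factor. After incubation, put the same amount of β-casein into each. Digest, enrich, measure and search them in exactly the same way, with a blank and the kinase-free samples going on the instrument first. Then tally how often you see each site on each side.

Why so many tubes? These sites can flicker in and out. If the chance of detection is p, the chance of missing a site in n independent runs is (1 − p)^n. Put in one third and three runs, and you still miss it about three times in ten.

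Now, if the controls show nothing, give your kinase preparation credit for the reproducible sites. If they show something, the place to start is peak area. Pull it out for each phosphopeptide in every run, identified or not, and divide by the β-casein signal. Ask for a repeatable rise that is bigger than the variation among replicates. Shared sites that don't rise remain possible targets.

Next, get independent evidence for your favourites. You might compare radiolabelling of wild-type and alanine-substituted protein, with a kinase-only reaction alongside. That counts only new phosphate, though one lost site among many can be hard to see.

So run the six tubes first, and make plant lines for the sites that hold up.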